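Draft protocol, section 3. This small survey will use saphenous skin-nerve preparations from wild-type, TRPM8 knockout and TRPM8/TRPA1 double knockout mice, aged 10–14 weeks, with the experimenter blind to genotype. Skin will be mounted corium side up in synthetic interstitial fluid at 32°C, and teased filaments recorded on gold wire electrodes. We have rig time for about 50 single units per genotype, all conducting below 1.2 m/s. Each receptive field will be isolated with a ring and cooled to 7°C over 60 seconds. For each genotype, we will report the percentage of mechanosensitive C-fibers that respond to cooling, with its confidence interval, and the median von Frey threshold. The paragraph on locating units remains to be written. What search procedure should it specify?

The usual search is to probe the corium with a blunt glass rod, which finds only endings that fire when pressed. I would therefore miss mechanically insensitive cold fibers, including many that depend on TRPM8. That would matter for a census of cold receptors, but the reported percentage is explicitly among mechanosensitive C-fibers. An electrical search would spend limited rig time on units outside that denominator, and a cold search would select on the outcome itself.

Could genotype change which units the rod finds? Losing TRPA1 might reduce mechanical responsiveness, so gentle probing could overlook high-threshold units and pull the double knockout's median threshold down. Firm probing, well above typical C-fiber thresholds, should still recruit endings that are merely less sensitive. Any that became entirely insensitive would fall outside the defined population however I found them. Repeated hard pressure could fatigue or sensitize endings, but locating a field takes only a few brief presses, and blinding keeps the effort comparable across genotypes. None of this argues for a different search.

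Next I wonder whether spikes during cooling necessarily belong to the unit I located. The wire records every active axon in the filament, so a cold-specific neighbor, silent under the rod, could fire and be credited to my unit. Its ending would have to lie inside the ring, which limits the risk, but cooling also alters spike timing and can recruit overlapping activity, so identity deserves a quick check. Conversely, cold could suppress firing near 7°C, but a ramp from 32°C passes through the usual activation range first and is the same for every group.

I am confident that a standard mechanical search fits these endpoints. I would write: "Units will be located by systematically probing the corium with a blunt glass rod at 32°C, using brief, firm, non-damaging pressure. Conduction velocity will be measured by electrical stimulation of the receptive field. Every single unit conducting below 1.2 m/s will be enrolled and its von Frey threshold measured before cooling. Spikes during cooling will be counted only if they match the mechanically evoked waveform."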